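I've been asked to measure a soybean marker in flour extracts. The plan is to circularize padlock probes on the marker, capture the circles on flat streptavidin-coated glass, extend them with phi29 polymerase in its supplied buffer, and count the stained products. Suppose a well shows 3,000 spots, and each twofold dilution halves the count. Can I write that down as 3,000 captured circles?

Spots equal circles only if each circle gives exactly one, and proportional dilutions can hide a constant missed fraction. On one flat streptavidin coating, products grown in ordinary buffer can spread into faint, many-peaked shapes that get overlooked or split. My glass might do likewise. Amplifying with 15% PEG 4000 can give about one bright, round spot per circle, whereas compaction oligonucleotides can give far fewer. I'll run PEG beside a no-PEG well and check counts against input minus unbound circles, measured by digital PCR. Until then, I'll report only spots.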